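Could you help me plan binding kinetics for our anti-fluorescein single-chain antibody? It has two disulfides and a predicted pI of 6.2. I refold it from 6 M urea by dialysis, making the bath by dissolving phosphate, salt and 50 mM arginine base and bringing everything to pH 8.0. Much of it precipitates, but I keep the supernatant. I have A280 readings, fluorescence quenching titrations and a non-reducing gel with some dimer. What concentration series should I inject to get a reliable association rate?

Precipitate and dimers arise when partly folded chains meet before their own disulfides have formed correctly. Your A280 therefore probably includes inactive protein, which would make the calculated association rate too low. Improve the refold before choosing injections.

Look first at the acid you add. Arginine base takes 20 mM phosphate to around pH 10–10.5, and that alkalinity may help keep folding chains apart. Bringing the bath to 8.0 could be cancelling the protection.

Make 20 mM phosphate with 50 mM NaCl at pH 8.0, then dissolve 8.71 g/L arginine base in it. Note the cold pH without adjusting it. Take two portions down to 9 and 8 with HCl. Using fresh urea, dilute the reduced antibody gradually to 0.5 mg/mL or less, and dialyse a sample in each cold bath overnight, followed by 6–12 hours in fresh buffer.

Keep whichever gives the most total binding activity at a single assay pH. This check matters because the evidence is slim and alkali can damage antibodies. Confirm that an aliquot tolerates running buffer, then base your series on active concentration.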